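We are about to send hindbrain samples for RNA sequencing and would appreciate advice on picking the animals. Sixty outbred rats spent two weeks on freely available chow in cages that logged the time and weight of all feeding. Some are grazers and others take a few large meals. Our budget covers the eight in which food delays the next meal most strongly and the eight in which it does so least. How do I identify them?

Get the phenotype right before paying for sequencing. If you sort on average interval over meal weight, you may just sequence grazers against large-meal eaters. A grazer's last snack gets credit for all the food still in its gut, and for the time it would have waited anyway.

1. Estimate the load after every meal as L = grams + max(0, √(last L) − k × pause/2)², beginning at zero after a long spell without eating. This carries earlier meals forward under square-root emptying.

2. Take a common k from 2√x₀/T, where x₀ grams of your chow clear in time T, or optimise prediction of held-out intervals.

3. Keep the load running around the clock, but fit complete light-phase intervals, where the relationship is clearest: `interval ~ L + (1 + L | rat)`.

4. Select on each rat's estimated slope, its added delay per gram.

Intervals scatter widely, so confirm that the extremes agree between weeks and hold at half and one-and-a-half times k. If they do not, postpone selection. Remember that slow emptiers may also appear among your strong responders.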